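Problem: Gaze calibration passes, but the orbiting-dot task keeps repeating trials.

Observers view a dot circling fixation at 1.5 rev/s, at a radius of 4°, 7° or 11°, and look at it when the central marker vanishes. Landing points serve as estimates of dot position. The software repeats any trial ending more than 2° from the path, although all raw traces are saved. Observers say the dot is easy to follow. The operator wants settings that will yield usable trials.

Likely cause: The dot is too fast for accurate saccades. Attention can keep up until about 2 rev/s, but saccades undershoot much sooner. On the 11° orbit, expect them to cover only about 60% of the radius. Saccade programming appears to contribute, so this does not show that the dot looks closer.

Remedy: Derive the speed limit from gain, which is amplitude divided by radius.

1. Switch off the acceptance window and restore the short saccades. Excluding them conceals the undershoot.

2. Convert each rate f and radius R to linear speed, v = 2πRf. Predicted gain is about 0.39 + 0.56 exp(−0.010v).

3. Decide on a minimum gain g. The decline is smooth, so this is a judgement. Calculate v_max = −100 ln[(g − 0.39)/0.56], which is about 20°/s for 0.85.

4. Slow each orbit to v_max/(2πR) or less. This is the essential fix, and gives about 0.80, 0.45 and 0.29 rev/s here. Use 0.29 throughout if rates must match.

5. Pilot stationary dots and speeds above and below each limit, removing the dot at saccade onset to reduce adaptation. Refit gain with observer random effects, test whether radius adds to linear speed, and revise the limits. The constants rest on few observers, and the linear-speed rule is tentative.

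6. Inspect everyone's gain and peak velocity. Fit peak velocity = a√amplitude to their stationary trials. Moving-dot saccades below that curve are slow for their size, another sign of degradation.

7. Examine direction apart from amplitude. Near 12° and up to 0.5 rev/s, expect aim to match the dot's position about 80 ms before saccade onset. At faster rates, lag differs widely between people. Directional standard deviation is roughly √[6.5² + (360f × 0.087)²] degrees.

Stepping the dot will not cure the fault. A stationary goal largely restores gain, but endpoints then report that goal. If fast motion is essential, consider perceptual reports during fixation.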